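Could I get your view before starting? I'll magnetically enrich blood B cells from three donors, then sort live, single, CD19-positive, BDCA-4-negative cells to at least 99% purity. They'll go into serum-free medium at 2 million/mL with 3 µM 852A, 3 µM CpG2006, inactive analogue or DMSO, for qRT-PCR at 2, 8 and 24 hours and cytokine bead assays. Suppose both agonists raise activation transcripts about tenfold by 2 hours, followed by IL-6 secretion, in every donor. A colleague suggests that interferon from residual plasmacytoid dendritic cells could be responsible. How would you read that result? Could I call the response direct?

Let's draw two routes to the result. In one, 852A engages TLR7 and CpG2006 engages TLR9 in the B cells, which express both receptors and can switch on NF-κB targets quickly. In the other, residual plasmacytoid dendritic cells sense the agonists and release interferon, which then acts on the B cells. Your colleague's route is biologically real, so we need to size it up.

At 99% purity, we have at most 20,000 other cells per mL. But we have enriched for B cells, selected CD19 and specifically excluded BDCA-4, so plasmacytoid cells should be a small fraction of that remainder, plausibly a few hundred per mL or fewer. They are potent producers, so we can't promise zero interferon, but there should be little.

Now we add the clock. Those few cells would have to sense the agonist, make and secrete interferon, and drive a tenfold response across the culture, all within two hours. Their secretion generally builds over several hours, whereas direct signalling fits that timing comfortably. CpG2006 is also a B-class oligonucleotide, a strong B-cell stimulus and a weak interferon inducer, yet it works as well as 852A. And interferon alone would mainly induce genes such as MX1 and ISG15, making it a poor explanation for broad activation followed by IL-6 secretion.

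Could trace interferon amplify the response? It can raise B-cell TLR7 expression, so it might influence the size of the later 852A response. That would still require the B cells to sense the agonist, and is unlikely to explain the early rise.

So we can reasonably call this direct activation of B cells by both agonists, resting mainly on the sort and the two-hour response in every donor. Blocking the type I interferon receptor would be useful if we also wanted to claim that the 24-hour magnitude is interferon-independent, but the main conclusion doesn't need it.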